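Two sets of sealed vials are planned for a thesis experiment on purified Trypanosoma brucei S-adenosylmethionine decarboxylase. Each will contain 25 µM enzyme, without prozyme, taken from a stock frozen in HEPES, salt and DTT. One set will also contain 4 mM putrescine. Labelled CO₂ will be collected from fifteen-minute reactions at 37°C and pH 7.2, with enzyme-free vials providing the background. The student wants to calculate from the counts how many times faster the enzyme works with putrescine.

The counts record accumulated product, so they give the average rate over the reaction. That average equals the fully stimulated rate only if activation is complete at the start. This enzyme reportedly reaches its maximum after about two hours with putrescine at 37°C, despite the millimolar concentration. The reason is unproven.

Assume that the rate climbs exponentially from v₀ to v∞ after putrescine is added:

v(t) = v∞ − (v∞ − v₀)exp(−kt).

If substrate and putrescine arrive together, integrating over an assay of length T and dividing by T gives

mean rate = v∞ − (v∞ − v₀)[1 − exp(−kT)]/(kT).

The subtracted term is the shortfall. With a hypothetical half-time of 25 minutes, fifteen minutes captures about 18% of the increase, so a true twentyfold stimulation would look like four- to fivefold. Letting enzyme sit with putrescine for a time p beforehand multiplies the shortfall by exp(−kp). At p = 3/k, only 5% of it remains. The procedure follows from this.

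1. Dilute the enzyme into assay buffer, leaving out substrate, and divide it in two.
2. Bring one half to 4 mM putrescine and add the same volume of buffer to the other.
3. Cap both and keep them at 37°C for two hours, so that they share the same exposure to heat.
4. Add a small volume of warmed labelled substrate without lowering the putrescine concentration, and seal at once with the trap fitted.
5. Acidify at fifteen minutes, provided this is within the linear range, then collect and count the CO₂.
6. Subtract background and divide the treated rate by the untreated rate.

Support for the two-hour figure is thin, and the actual bias from skipping it is unreported. The student can run short assays on both halves after 0, 30, 60, 120 and 180 minutes, fitting k if the rise looks exponential. The untreated rate should stay flat, since any decline would exaggerate the ratio.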